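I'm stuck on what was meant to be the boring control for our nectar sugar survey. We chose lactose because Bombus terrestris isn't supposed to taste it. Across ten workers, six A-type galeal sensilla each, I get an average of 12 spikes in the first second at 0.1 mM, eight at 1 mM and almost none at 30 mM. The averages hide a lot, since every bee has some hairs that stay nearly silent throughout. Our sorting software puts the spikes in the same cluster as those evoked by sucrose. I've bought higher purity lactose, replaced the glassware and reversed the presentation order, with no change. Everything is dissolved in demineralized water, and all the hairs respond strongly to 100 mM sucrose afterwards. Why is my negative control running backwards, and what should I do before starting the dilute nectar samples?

You're most likely recording a response to water, which lactose suppresses as its concentration rises. Insect water cells fire best in very dilute solutions and are inhibited by solutes, so lactose can give this curve without exciting a sugar receptor. The silent hairs fit too, since on the B. terrestris galea, A-type hairs 1 to 3, counting from the tip, tend to fire less to water than hairs 4 to 6. Replot your counts by position to see whether that holds in your bees. Your checks make contamination and order effects unlikely.

The shared cluster doesn't establish that it's the sugar neuron. Different cells can have very similar spikes, and amplitude shifts with solution conductivity. It remains possible that the sugar neuron itself responds to water in some hairs, and either way you can't rely on sorting to remove these spikes. A less likely explanation is that lactose specifically inhibits the active cell.

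On three or four bees, test all six positions with water alone, your lactose series, and 30 mM mannitol as an osmotic match, finishing with sucrose and leaving about three minutes between contacts. I'd expect water to match or slightly exceed 0.1 mM lactose in each active hair. If mannitol also silences them, the effect is osmotic, whereas suppression by lactose alone suggests something more specific. Then try 0.1 to 10 mM sucrose to check the quiet hairs' sensitivity. Superimposed spikes or intervals under about 2 ms would indicate two cells, but not necessarily a water cell, since sucrose excites more than one neuron in these hairs.

This matters for the survey because diluting nectar raises the water response while lowering the sugar response, so weak samples could look sweeter than they are. If the positions check out, use hairs 1 to 3 in every bee, fixing that choice before you see any nectar responses. Record water before and after each hair's series. Subtracting pure water or adding a position term to your model won't rescue hairs 4 to 6, because both assume a constant background and overcorrect as solutes suppress it.

If you need every hair, analyse 4 to 6 separately, with lactose of matching osmolality as an approximate blank, and keep them out of threshold estimates. You could also try 30 mM tricholine citrate throughout. It suppresses water cells in flies, but check that it does so in your bees and spares weak sucrose responses. Assuming the water test comes out as expected, you can keep lactose as your control.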